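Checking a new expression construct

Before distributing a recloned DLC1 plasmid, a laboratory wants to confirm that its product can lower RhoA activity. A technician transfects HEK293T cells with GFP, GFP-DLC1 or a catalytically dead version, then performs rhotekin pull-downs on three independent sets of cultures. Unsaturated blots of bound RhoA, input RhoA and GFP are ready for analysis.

Divide bound RhoA by input RhoA for each sample, then compare wild-type DLC1 with both controls across the replicates. Confirm expression on the GFP blot. A consistent decrease specific to wild type shows that the construct works. Imaging active Rho at the basal membrane becomes necessary when inhibition is local and leaves the total unchanged, as can happen with DLC1 in primary endothelium. These cultures are HEK293T cells, where DLC1 lowers RhoA-GTP enough for pull-downs to detect it. The existing blots are therefore suitable for the job.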